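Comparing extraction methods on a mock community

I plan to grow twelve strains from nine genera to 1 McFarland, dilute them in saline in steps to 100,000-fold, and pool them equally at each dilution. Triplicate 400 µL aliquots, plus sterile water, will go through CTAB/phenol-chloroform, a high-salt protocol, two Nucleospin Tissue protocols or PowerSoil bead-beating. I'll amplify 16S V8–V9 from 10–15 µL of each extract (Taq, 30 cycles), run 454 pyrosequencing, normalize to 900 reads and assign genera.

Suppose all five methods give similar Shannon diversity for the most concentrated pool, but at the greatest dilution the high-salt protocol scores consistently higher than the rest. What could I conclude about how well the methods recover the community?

I'll start with how much material reaches the last tube. One McFarland is roughly 3 × 10⁸ cells per mL, so a 100,000-fold dilution leaves about a thousand cells in 400 µL, or a few picograms of DNA. After extraction losses, and with only part of the extract amplified, each PCR might receive tens to hundreds of genomes.

At that level I have to consider bacterial DNA from the reagents, saline and handling. To raise Shannon diversity noticeably, it need only supply perhaps a tenth of the reads across several new genera. That is negligible competition for the concentrated pool, but quite likely here. Worse, the method that recovers the least sample DNA gives contaminants the largest share, so poor extraction can earn the highest score. Consistent triplicates don't reassure me, because they share reagents.

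Could high-salt instead be retaining real genera that the others lose by chance at low copy number? That is possible, since it avoids column losses. But better recovery should only hold diversity near its value in the concentrated pool, and nine genera cannot exceed ln 9, about 2.2. A score above that requires extra taxa, while a score below it could still include them.

So I couldn't conclude that high-salt recovers the community better. The likelier reading is that its dilute extracts contain proportionally more contaminant DNA, through dirtier reagents, lower yield or both. Even the agreement in the concentrated pool shows only similar diversity, which different compositions can share. I would rank the methods by the fraction of reads in the nine expected genera, how many of those are detected, and how well their proportions hold across dilutions. I'd sequence each method's water control even without a visible band, add a saline blank, and measure yield by 16S qPCR. Unexpected genera that rise with dilution and match the blanks would confirm contamination.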